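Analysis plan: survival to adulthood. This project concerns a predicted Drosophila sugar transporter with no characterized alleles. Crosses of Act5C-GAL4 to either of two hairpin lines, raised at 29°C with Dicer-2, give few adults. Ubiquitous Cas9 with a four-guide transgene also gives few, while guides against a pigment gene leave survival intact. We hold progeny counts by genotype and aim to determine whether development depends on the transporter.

The primary test will be survival of germline nulls. Lethality has so many causes that both reagents could kill through different side effects, and harmless pigment guides cannot vouch for ours.

1. We will repeat knockdown at 25°C, 29°C and 29°C with Dicer-2, alongside hairpins against dispensable genes, distrusting effects shared across targets or confined to the strongest condition.

2. Using nos-GAL4 and UAS-Cas9, we will recover and sequence two independent frameshifting deletions of essential coding sequence, checking for overlapping genes.

3. We will count trans-heterozygotes at 29°C against Mendelian expectations and control crosses. Vials will be inverted before eclosion so that immobile adults are not mistaken for developmental deaths.

4. If nulls die, we will report a requirement and attempt rescue. If they are normal, we will test each reagent in both backgrounds, dividing the reagent-to-sibling ratio in nulls by that in wild type and reporting this odds ratio with its 95% confidence interval. Protection will support compensation, and persistent lethality will indicate an artifact of that reagent.

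Meanwhile, we will describe the requirement as unconfirmed.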